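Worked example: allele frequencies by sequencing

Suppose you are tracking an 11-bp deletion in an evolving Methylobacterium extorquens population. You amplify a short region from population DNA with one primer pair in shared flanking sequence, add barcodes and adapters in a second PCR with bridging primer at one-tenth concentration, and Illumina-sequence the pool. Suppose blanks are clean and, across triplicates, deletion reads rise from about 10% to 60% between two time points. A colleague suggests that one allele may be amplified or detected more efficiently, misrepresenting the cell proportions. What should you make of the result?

My colleague's mechanism is real, so I want to see how much it could explain. The deletion amplicon is slightly shorter, and in a GC-rich organism losing 11 bases could also weaken a hairpin. But both alleles share primer sites, and the dilute bridging primer and barcoding primers meet identical ends, so running short of them should not select an allele. As a rough illustration, a 1% advantage per cycle over 30 cycles would inflate the deletion's odds 1.35-fold, making the true frequencies about 8% and 53%. Even a twofold bias would leave a rise from 5% to 43%.

More importantly, the observed odds go from 1:9 to 3:2, a 13.5-fold increase, and a constant bias cancels from that ratio. To manufacture the rise, the bias would have to change by that much between identically processed samples, and I see nothing here that would cause it.

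I also think about the steps after amplification. Late PCR cycles can form heteroduplexes between the alleles, but the library is denatured before clustering, so each strand is read separately. Bead cleanup and cluster formation have size preferences, but these are slight over 11 bases in an adapter-bearing product. A very tight gel cut could discriminate, but none is described. An aligner could clip deletion reads, which counting the two exact junction sequences avoids, and an 11-base deletion is very unlikely to be a sequencing error.

I would read this as a real, large rise in the deletion's frequency, from roughly 10% to roughly 60%, with the absolute values possibly off by several percentage points. Clean blanks and agreeing triplicates don't measure that offset, so I would sequence known mixtures of the two strains if I needed exact proportions. The rise stands without them, although it doesn't tell me whether the deletion is itself beneficial or is hitchhiking with another mutation.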